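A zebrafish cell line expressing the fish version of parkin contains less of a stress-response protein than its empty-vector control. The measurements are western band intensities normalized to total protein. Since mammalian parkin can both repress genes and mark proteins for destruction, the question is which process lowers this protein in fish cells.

At steady state, band intensity is proportional to synthesis divided by the decay constant. Mutating the catalytic cysteine may reset both, so recovery identifies neither. Direct repression requires nuclear access, whereas cytoplasmic degradation does not. Therefore, give intact parkin an N-terminal nuclear export signal (NES). At matched expression, divide its effect by wild type's: R = (vector − NES)/(vector − wild type). Zero supports repression, while one means cytoplasmic action suffices. This assumes degradation happens outside the nucleus. Transfer to fish is unproven, so verify export and loss of mRNA repression.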